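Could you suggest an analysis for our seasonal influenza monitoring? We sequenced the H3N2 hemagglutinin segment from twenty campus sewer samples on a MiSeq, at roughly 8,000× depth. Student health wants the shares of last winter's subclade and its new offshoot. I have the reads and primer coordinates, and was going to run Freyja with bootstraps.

Fit individual haplotypes first, and add them up by subclade afterward. This winter's viruses differ from their subclade founders and may share mutations across your boundary, so one barcode apiece can misdivide them. Neither 8,000× depth nor bootstrapping catches that.

Get a full, labeled mutation-annotated tree for the segment, including current sequences and inferred ancestors. Run WEPP with it, your reads, primers and matching reference. Total the offshoot separately from the remaining parent, combining them if indistinguishable haplotypes span both. Performance on your target needs checking, so simulate known mixtures of real sequences.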